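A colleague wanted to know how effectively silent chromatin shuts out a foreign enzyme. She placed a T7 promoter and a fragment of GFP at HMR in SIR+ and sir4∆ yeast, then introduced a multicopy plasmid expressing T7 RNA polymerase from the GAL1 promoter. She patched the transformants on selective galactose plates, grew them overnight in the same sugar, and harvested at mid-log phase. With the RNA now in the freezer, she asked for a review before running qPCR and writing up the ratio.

The apparent strength of silencing in this assay depends on how long the polymerase has been present. A barrier that gives repression on the order of a hundredfold soon after induction may give only a few-fold after sustained expression. Her cells have been making the enzyme since they were patched, so her RNA reflects long-term escape and could badly understate the initial protection. Brief openings during replication might explain the leak, but that is unproven.

The essential correction is to restart from transformants that have never been on galactose. She should grow three independent starters per strain overnight at 30°C in selective synthetic medium with 2% raffinose, which avoids the lag caused by glucose. After diluting to OD600 0.15 and regrowing to 0.7, she should save an uninduced sample and add prewarmed 20% galactose to 2%. Further samples follow at 0.5, 1, 2, 4 and 8 hours, with warm galactose medium added to keep the density near 0.7–0.8. Each collection needs separate RNA and protein pellets, promptly snap-frozen and stored at −80°C.

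She should run RT-qPCR on randomly primed total RNA, since polyadenylation appears incomplete. Strains without polymerase will show the background from derepressed HMR, and a polymerase immunoblot at every time will show whether induction was equal. Diluted sir4∆ RNA will define the detection limit, below which a SIR+ reading supports only a lower bound on repression.

For each time, the ratio is (GFP/control in sir4∆) divided by (GFP/control in SIR+). Two hours is the likely choice, provided her pilot shows a strong mutant signal while SIR+ remains near baseline. That check matters because the timing rests on one locus and expression system. Her write-up should state the induction time and avoid claiming that binding itself is blocked, since inhibition after binding would look the same.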